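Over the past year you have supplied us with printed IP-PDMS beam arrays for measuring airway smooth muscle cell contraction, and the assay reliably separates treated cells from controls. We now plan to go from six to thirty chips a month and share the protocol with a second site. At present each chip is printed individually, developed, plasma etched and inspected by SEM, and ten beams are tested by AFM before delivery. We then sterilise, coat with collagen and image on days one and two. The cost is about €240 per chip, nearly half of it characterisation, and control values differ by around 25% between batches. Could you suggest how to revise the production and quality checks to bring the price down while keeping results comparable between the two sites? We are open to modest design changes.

We suggest printing in batches and replacing most individual testing with sampling, while keeping a stiffness measured in liquid for every batch.

We would make three batches of ten chips a month, fixing the resin lot, print settings, development and etch. Every chip would be inspected optically, with SEM reserved for new lots or faults. AFM would cover five beams on each of two chips per batch, cutting the monthly total from 300 beams to 30. If those chips differed by more than about 15%, we would test the rest. Reducing characterisation costs by three quarters would bring the price to roughly €155–160, before any printing savings and subject to a quote.

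Slender IP-PDMS beams can be several times softer once immersed, so dry values can inflate absolute forces. Warming and two days in medium should add little change, so room temperature buffer should do for routine AFM once we have confirmed that for your design.

The 25% variation could come from the cells or the beams, particularly as our testing precedes your sterilisation and coating. Before reducing checks, run one cell preparation on three batches together and return spare processed chips for wet AFM. If the spread disappears, focus on passage number, seeding density and serum. If it persists, the AFM will help separate stiffness from coating effects.

For the design, we would add chip identifiers and cell-free reference beams. Both sites should share each batch and its wet calibration, a frozen cell bank, a collagen lot and the analysis script, and report responses relative to same-day controls alongside absolute forces.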